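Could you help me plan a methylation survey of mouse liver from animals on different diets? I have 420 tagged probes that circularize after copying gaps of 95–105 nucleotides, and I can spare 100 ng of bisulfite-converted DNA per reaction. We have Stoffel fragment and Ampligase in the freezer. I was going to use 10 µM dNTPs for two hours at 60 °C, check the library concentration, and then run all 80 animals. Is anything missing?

The usual approach is to supply dNTPs around the polymerase's Km or above, but that optimizes speed while ignoring competition from empty and chimeric circles. With your enzymes and template, more nucleotide can give fewer inserts. Library concentration can hide this because the wrong circles amplify too.

I would start at 5–50 nM dNTPs for 16 hours at 50 °C. You will not run out, since even 5 nM in 25 µL is dozens of times what your gaps could consume.

Other laboratories have had mixed results, and some protocols succeed with more dNTP, so check this on one liver first. Hybridize the whole panel at 25 pM per probe, then fill at 5, 50 and 500 nM, each at 50 and 53 °C. Sequence all six libraries, counting reads with under five bases between arms as empty and flagging mismatched arm pairs. From the insert-rich conditions, take whichever brings the most targets to 20 reads.

Collapse duplicate tags and confirm methylation with another assay. Budget for losing about half your targets, and consider multiplex amplicons for indispensable ones.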